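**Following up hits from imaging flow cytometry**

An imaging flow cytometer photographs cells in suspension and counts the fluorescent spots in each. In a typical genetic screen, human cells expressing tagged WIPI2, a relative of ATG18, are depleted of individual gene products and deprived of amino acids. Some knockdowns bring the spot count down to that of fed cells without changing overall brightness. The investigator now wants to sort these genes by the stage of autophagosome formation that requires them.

Most people would first lower the detection threshold, then classify any knockdown that remains spotless as defective in recruitment. But the instrument detects local contrast. WIPI2 dispersed over numerous small membranes can be as featureless as free WIPI2 at any threshold, so genes needed for expansion may be ranked too early. The counts establish only a loss of detectable puncta.

The decisive follow-up is to measure membrane association and lipidation separately, in cells handled exactly as in the screen.

1. Prepare fed controls, starved controls and starved knockdown cells, matching the line, depletion period and starvation time.
2. Break the cells in cold, detergent-free sucrose buffer. Remove debris with two 15-minute spins at 1,600 × g. Reserve some lysate, then collect membranes, for example at 137,000 × g for 20 minutes.
3. Immunoblot lysate, supernatant and pellet for WIPI2 and ATG12–ATG5. Examine the lysate for altered abundance or conjugation. Verify separation with calnexin for membranes and lactate dehydrogenase for cytosol.
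4. Within each experiment, calculate relative association from the starved pellets as (target/calnexin in knockdown) ÷ (target/calnexin in control).
5. Resolve the ATG8 protein LC3 from its lipidated form, LC3-II, identifying the latter by its absence from ATG5-null cells. Sample early, and include a time course with and without concanamycin A to distinguish formation from destruction.

An association value reproducibly below one, with stable totals, supports defective recruitment or retention. A value near or above one with reduced LC3-II places the probable block after membrane association and no later than lipidation. If association and lipidation both survive, suspect faulty assembly, because lipidation does not prove normal initiation.

Sedimentation does not show that a protein sits on phagophores. Test for aggregates by flotation or detergent treatment, and examine location by immunoelectron microscopy. Confirm each assignment in viable cells with an independent knockdown or a rescue.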